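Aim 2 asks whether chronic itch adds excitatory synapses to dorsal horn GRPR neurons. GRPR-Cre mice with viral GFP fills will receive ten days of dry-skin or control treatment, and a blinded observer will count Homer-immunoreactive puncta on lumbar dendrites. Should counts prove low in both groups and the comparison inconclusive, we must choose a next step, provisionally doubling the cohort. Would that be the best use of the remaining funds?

Review: Both groups are measured through the same proxy, with no evidence offered that it detects most synapses on these cells. A marker that serves one population can be insensitive in another. More animals reduce random error, but recover none of the objects that were never seen.

For GRPR neurons the insensitivity is established, though its cause isn't. Homer scarcely stains many of their excitatory synapses, while surrounding synapses look fine and Homer1 mRNA is not lowered. If itch added synapses of the faint kind, you could wrongly conclude that nothing had changed.

I would put the money into Cre-dependent PSD95-tagRFP, preferably from the first cohort onward. Deliver about 5 × 10⁹ genome copies per 300 nl with the fill vector, allowing roughly 18 days in both groups. PSD95 overexpression can affect synapse number, so check spine density against fill-only mice under each treatment. Make tagRFP puncta per length of doubly labelled dendrite the primary outcome.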